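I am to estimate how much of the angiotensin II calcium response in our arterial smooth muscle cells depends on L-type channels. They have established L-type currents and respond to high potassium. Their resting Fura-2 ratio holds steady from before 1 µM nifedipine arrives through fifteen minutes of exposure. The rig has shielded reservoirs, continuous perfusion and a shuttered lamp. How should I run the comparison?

Ultraviolet destruction of nifedipine is the obvious worry, but brief exposures and a continuous, shielded supply take care of that.

I would be assigning one drug's whole effect to one channel, which misleads when the drug also moves the readout by another route. In lung fibroblasts, nifedipine can raise calcium unseen during preincubation, so that the next response looks blocked. But that requires a response to the drug itself. Our cells show neither a transient nor a raised baseline, and they have working channels to block.

The ordinary method will do. I'll preincubate in 1 µM nifedipine for ten minutes in the dark, take a baseline and add angiotensin with the drug still present. Then I'll compare peak and plateau with same-day vehicle runs, counting coverslips as replicates.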